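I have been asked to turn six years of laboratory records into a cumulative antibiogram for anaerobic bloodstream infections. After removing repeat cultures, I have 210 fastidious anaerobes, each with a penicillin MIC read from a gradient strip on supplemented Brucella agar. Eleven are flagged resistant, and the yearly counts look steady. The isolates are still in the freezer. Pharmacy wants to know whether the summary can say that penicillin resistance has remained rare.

The natural move is to divide 11 by 210 and attach a confidence interval. But strips tend to read penicillin MICs low in these organisms, and neither an interval nor steady yearly counts would expose that. They might miss about half the resistance, though that size is poorly established. I will retest the susceptible isolates, or a random sample, by agar dilution at the same breakpoint. Rechecking only the eleven cannot uncover missed resistance. Until then, I will label 5% a probable underestimate and leave out the word "rare".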